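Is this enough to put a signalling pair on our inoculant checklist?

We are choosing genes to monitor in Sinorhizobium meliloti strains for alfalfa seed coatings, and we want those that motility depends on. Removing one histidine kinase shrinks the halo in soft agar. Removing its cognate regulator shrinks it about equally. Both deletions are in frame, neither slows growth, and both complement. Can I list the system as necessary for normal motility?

Every mutant you describe still carries half of the pair. Without its regulator, the kinase may pass phosphate to other regulators. Without its kinase, the regulator may collect phosphate elsewhere and have nothing to turn it off. Either could shrink a halo even if motility has no need of the system. Adding the gene back also reunites the partners, so you would see rescue in both cases.

Before listing it, make an unmarked, in-frame strain lacking both genes. Inoculate it on the same agar batch as the parent, both singles and the complemented strains, using empty vectors in the controls.

A smaller halo that recovers when both genes return at near-native expression supports your claim. If the confidence interval for the difference from the parent rules out any reduction you would care about, the system is dispensable in that agar. A nonsignificant test alone does not establish that.

Evidence for such reversals is slim, and the cross-talk explanation is unproven. Until you have checked your own pair, say only that losing either gene reduces motility.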